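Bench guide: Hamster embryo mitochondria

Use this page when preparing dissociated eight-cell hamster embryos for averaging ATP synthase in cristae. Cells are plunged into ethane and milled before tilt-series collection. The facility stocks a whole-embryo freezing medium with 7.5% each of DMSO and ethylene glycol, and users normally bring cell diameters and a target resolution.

1. Start from 2.33% each of DMSO and ethylene glycol. This is about one-third of the stock strength and reliably vitrifies single 6/8-cell mouse blastomeres, for which 1.75% each is too little.
2. Freeze widely spaced cells at, above and below that value, because it is not established for hamster.
3. Inspect lamellae for crystalline ice and select the lowest consistently vitreous dose. Stronger mixtures also pass this check, but they diminish protein contrast and hinder alignment.
4. Judge contrast with thickness and defocus matched, since both also affect it.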